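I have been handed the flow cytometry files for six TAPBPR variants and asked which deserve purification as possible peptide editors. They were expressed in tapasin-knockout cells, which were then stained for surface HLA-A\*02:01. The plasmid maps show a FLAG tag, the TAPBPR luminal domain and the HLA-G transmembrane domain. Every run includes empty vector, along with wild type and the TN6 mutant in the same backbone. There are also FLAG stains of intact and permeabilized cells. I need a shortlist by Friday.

The HLA-G anchor is what matters on these maps, because it lets TAPBPR reach the cell surface. I would worry if the constructs had TAPBPR's own transmembrane domain and tail. That form stays mostly in the ER and Golgi, where even TN6 restores surface HLA-A\*02:01, probably by chaperoning nascent molecules. With the anchor used here, rescue depends on engaging folded MHC-I. I can therefore treat TN6 as the negative control and analyze the files as they are.

For each run, I will take the median HLA fluorescence and calculate (variant − vector)/(wild type − vector). Wild type scores one by definition, and I will make the routine check that TN6 sits near zero. Then I will rank the variants, keeping total and surface FLAG beside each score, since a low score could reflect expression or trafficking.

Variants that reproducibly beat wild type go on Friday's shortlist. Rescue is a proxy for editing, so fluorescent peptide loading with the purified ectodomains will settle which are faster. Nothing needs recloning first.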